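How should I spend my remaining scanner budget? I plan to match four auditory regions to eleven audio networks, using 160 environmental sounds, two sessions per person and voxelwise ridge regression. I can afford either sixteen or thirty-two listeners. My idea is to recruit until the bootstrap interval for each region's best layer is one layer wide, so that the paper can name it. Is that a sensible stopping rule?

Best answer: Your rule tracks precision inside a single analysis. More data shrink sampling error while leaving the effect of analytical choices intact, so the interval can close around an answer that is still unsettled. Plankton researchers can resample RNA reads indefinitely without discovering that an inferred feeding switch vanishes with a different reference database.

Your equivalent of the database is regression. It can downweight network features that the brain lacks, whereas representational similarity analysis (RSA) cannot. You could double your costs to pinpoint a layer that RSA wouldn't pick.

Best layers can agree almost perfectly between listener groups and poorly between metrics. So scan sixteen, run both metrics, and correlate relative depths between halves within each metric, then between metrics. If within-metric agreement is low, more listeners may help. If it is high and between-metric agreement is much lower, save the money and report what both support, which may be only the regions' order.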